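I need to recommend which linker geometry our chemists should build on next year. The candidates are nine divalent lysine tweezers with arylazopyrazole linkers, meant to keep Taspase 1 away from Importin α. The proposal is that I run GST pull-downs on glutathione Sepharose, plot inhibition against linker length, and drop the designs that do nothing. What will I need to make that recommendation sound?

A quick plot could condemn good linkers, because most of these tweezers stick to the Sepharose, leaving their pull-downs uninterpretable. I will trust a lane only if bait-free beads, incubated with prey and that compound, wash free of yellow and retain prey as solvent controls do. For the plot, I will preincubate labelled Taspase 1 loop with each compound, titrate Importin α, and measure the fold rise in apparent KD by fluorescence anisotropy. A peptide may be easier to block, so I will recommend a geometry after resin-free confirmation on full-length protein.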